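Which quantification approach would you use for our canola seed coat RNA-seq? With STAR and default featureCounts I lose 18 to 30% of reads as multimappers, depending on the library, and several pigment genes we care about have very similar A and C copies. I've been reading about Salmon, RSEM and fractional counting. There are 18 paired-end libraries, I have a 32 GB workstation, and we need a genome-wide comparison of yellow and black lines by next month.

I'd use Salmon, followed by tximport and DESeq2. It uses reads that distinguish the A and C copies to apportion the ambiguous ones, and 18 libraries should finish within a day. STAR with RSEM is comparably accurate but slower, and worthwhile if you also want alignments. Skip fractional counting, because splitting reads evenly blurs differences between copies.

Build the index from a recent Brassica napus annotation, such as ZS11 or Darmor-bzh v10, whichever is closer to your lines. Use k=31, the genome as decoy, and --keepDuplicates so identical copies aren't silently discarded. That should fit in 32 GB, with partial decoys as the fallback. Quantify with -l A, --gcBias, --seqBias and --numGibbsSamples 30, summarize to genes, and test at an FDR of 0.05, including stage or batch where relevant.

Some of that spread in multimapping could be leftover rRNA, so check each library's fraction with SortMeRNA. If it's high or uneven, BLAST your transcripts against rRNA and drop matching models before normalization, since any ribosomal DNA annotated as genes can shift together and pass as differentially expressed.

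For the pigment genes, check how much the estimates vary across Gibbs samples. Where the A and C copies trade counts, sum them and test the pair, since no tool can separate copies without informative reads. Swish is a good alternative for carrying that uncertainty into the tests.

Before claiming that one copy is off in yellow seeds, inspect its distinguishing SNPs in IGV using your existing STAR alignments. Also look at its neighbors, because homoeologous exchanges are common in canola, and a whole block dropping suggests a copy number difference.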